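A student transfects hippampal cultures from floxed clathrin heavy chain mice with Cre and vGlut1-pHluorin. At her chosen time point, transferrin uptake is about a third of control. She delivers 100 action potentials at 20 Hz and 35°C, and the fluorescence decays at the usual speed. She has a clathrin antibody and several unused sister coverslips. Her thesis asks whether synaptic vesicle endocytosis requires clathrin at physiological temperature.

Measure how much clathrin remains, and follow retrieval until about 90% or more is gone. The questions below explain why and how.

**Question 1. Why does her transferrin result not settle whether depletion was sufficient?**

It shows only that there is too little clathrin for transferrin uptake. Retrieval tolerates much more loss. Expect it to be close to normal with a quarter of the protein remaining, and severalfold slower with an eighth. She may have stopped just short of that decline. Working at 35°C does not protect her conclusion, because deep depletion can block retrieval in warm cells too, after either short or long trains.

**Question 2. What should she do with the sister coverslips?**

She should make a depletion series, sampling every day once loss approaches 70%. For each sample, she divides background-subtracted clathrin staining in transfected somata by that in untransfected neighbors. This value decides when to stop, as timing varies among cultures.

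Alongside each staining, she measures transferrin uptake and pHluorin decay. She converts traces to (F − baseline)/(peak − baseline) to allow for shrinking responses, and takes the initial slope in percent per second, since nearly flat traces have poorly defined time constants. She then plots both readouts against residual clathrin and finds where each drops.

**Question 3. What could she conclude from that plot?**

A fall in retrieval supports dependence, provided wild-type clathrin restores it, other endocytic proteins are unaltered, and external acid quenches the persistent signal. It would not identify the failing step or resolve ultrafast endocytosis, and some indirect effects would remain possible. If retrieval holds, she can say only that it withstands the depletion reached.

Published findings are mixed, so she should test these thresholds herself and compare conflicting reports by residual protein before proposing different pathways.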